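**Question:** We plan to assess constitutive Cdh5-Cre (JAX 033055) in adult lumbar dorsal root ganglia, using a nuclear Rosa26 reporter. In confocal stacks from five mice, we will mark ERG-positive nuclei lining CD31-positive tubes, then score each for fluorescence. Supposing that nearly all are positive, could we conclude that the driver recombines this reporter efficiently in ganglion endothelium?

**Best answer:** A lineage label in an unfamiliar tissue may reach cells beyond its advertised target, and those get miscounted whenever the label is what assigns identity. In retinal organoids lacking RB1, for example, dividing cone precursors carry markers of other retinal neurons and inflate their apparent numbers.

You should indeed expect extra labelling. This driver recombines in nearly all dorsal root and nodose sensory neurons, probably owing to fleeting activity in the embryo, whereas Tie2-Cre spares the dorsal root neurons.

However, you choose your cells by ERG, CD31 and vessel shape before consulting the reporter. Neurons enter neither your numerator nor your denominator, so the fraction is the same however many of them glow. Yes, that result would show efficient recombination in ganglion endothelium. Score the stacks as you describe, and report the percentage for each mouse.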